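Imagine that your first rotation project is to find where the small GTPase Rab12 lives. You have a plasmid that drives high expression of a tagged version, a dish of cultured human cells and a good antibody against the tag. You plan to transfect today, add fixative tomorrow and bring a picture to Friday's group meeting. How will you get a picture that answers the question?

Fixative captures soluble protein too. In HeLa cells, overexpressed HA-Rab12 comes out as a general glow. Give the unfixed cells five minutes of ice-cold digitonin at 40 µg/mL, rinse, then fix, and you see the Golgi. The best bet is that you have unveiled Rab12 already there; the longer shots are that you drove it there or washed it off other organelles. Different labs get different answers, so check your cells against a Golgi marker. For Friday, prepare one coverslip each way and show them together.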